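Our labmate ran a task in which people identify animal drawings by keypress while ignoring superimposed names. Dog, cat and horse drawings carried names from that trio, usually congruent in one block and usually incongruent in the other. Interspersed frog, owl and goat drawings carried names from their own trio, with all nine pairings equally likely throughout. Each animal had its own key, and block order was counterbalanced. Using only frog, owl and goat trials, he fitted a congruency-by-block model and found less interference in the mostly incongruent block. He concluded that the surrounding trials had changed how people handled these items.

The conclusion is reasonable, because of which trials he analysed.

Tasks like this can mislead when the analysed words are themselves mostly congruent in one block and mostly incongruent in another. A word retrieves the response from its latest appearance, however many trials have intervened, and people respond faster if that response is needed again. Such matches can produce a block difference that survives previous-trial adjustment.

For k responses and congruent proportion p, the chance of a match is p on congruent trials and (1 − p)/(k − 1) on incongruent ones. His analysed set has k = 3 and p = 1/3, so both chances are one third in both blocks. Those names never accompany the other drawings. Response matches therefore cannot build his interaction, and he needs no adjustment for them.

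He can finish in the ordinary way:

1. Code current and previous-trial congruency as ±0.5 from the complete sequence.
2. Keep the frog, owl and goat trials, removing errors and trials that follow errors.
3. Fit response times with `cong * block_type`, including participant intercepts and the random slopes the data support.
4. Add `cong * prev_cong` on the same trials, since incongruent predecessors are more common in one block.
5. Test whether block position moderates the interaction, and examine first blocks separately if it does.
6. Inspect accuracy for a trade-off with speed, then report each block's congruency effect and their difference with its confidence interval.

If the effect holds through these routine steps, it is consistent with a block-wide adjustment of control. Learned pairings offer no alternative, because these three names predict nothing about the correct key.

The retrieval account itself has had mixed support across laboratories. Anyone extending the analysis to dog, cat and horse should test it there, by seeing whether a response-match term reduces the interaction. His current approach stands.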